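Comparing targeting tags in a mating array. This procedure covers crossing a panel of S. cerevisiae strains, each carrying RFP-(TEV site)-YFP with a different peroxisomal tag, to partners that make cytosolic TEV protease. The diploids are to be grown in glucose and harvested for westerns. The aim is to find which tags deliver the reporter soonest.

Each lane pools reporter from the cytosol and peroxisomes. Fast and slow tags can give matching bands despite clearly different images, an unexplained result limited to one reporter's unquantified blot.

1. Image live cells across protease levels, because RFP cut off before import stays cytosolic and imported RFP stays inside.
2. Divide peroxisomal by cytosolic RFP brightness. Higher ratios mean faster import.
3. Confirm with tagged VioE plus cytosolic VioA and VioB, where import lowers pigment without any protease.
4. Rank by the ratio, admitting blots only if they separate known fast and slow tags.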